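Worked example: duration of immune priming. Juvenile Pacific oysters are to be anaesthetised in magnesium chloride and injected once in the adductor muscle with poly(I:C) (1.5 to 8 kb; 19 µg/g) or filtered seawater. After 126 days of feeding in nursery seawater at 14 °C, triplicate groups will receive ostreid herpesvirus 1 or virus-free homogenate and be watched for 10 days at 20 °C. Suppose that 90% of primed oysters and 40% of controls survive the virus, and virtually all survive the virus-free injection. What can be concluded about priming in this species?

The readout is death after challenge, which responds to viral disease but also to handling, warming and foreign tissue. Near-complete survival after virus-free homogenate shows that these other stresses contribute little. Both groups also shared the anaesthesia, injection and nursery period, so if poly(I:C) had left no lasting effect, both should survive the virus at about 40%. Instead, mortality falls from 60% to 10%.

The main alternative to a lasting change in the oyster is that the injected material is still stimulating it. Poly(I:C) is unprotected RNA, exposed to nucleases and haemocyte uptake in the animal, and to dilution and microbial breakdown in seawater. An effective amount would have to remain, in pieces long enough to be recognised, for 18 weeks. As a rough illustration, even a generous half-life of one week would leave only a few millionths of the dose. Cold slows degradation, and a small protected tissue store is not strictly excluded, but persistence in haemolymph or water is an unlikely explanation for so large an effect.

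A separate question is what kind of lasting change occurred. Antiviral defences might have stayed elevated after the trigger disappeared, or returned to baseline and then responded more strongly to infection. Either would give the same survival figures. This limits claims about mechanism without weakening the evidence for protection, and distinguishing them would require expression measurements just before and after challenge.

The results therefore support long-lasting antiviral priming in juvenile Pacific oysters. A single poly(I:C) injection protects against injected ostreid herpesvirus 1 for at least 126 days under these conditions, reducing mortality by about 83%. Because poly(I:C) contains no viral sequence, this is innate protection that needs no prior exposure to the virus. The experiment does not establish antigen-specific memory, prevention of infection or the time at which protection ends.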